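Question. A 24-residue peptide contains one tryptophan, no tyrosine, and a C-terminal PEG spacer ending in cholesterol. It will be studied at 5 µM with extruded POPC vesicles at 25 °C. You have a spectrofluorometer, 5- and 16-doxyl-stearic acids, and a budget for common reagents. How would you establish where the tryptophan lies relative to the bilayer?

Model answer. Overlapping emission from several residues would be the usual concern, but this peptide has a single tryptophan and no tyrosine.

The harder issue is that the obvious method uses a ruler whose marks can move. When a short-range reporter explores a wide region, it can respond to targets far from its assigned position, and those targets inherit the wrong address.

Here the marks are the two doxyl groups, and the temptation is to give tryptophan the depth of the stronger quencher. The 16-doxyl group is very mobile and probably snorkels up to the interface. A residue lying in water at the surface could therefore be reported in the core, 1–2 nm too deep.

In particular, quenching by 16-doxyl with none by 5-doxyl gives no depth, since buried residues usually respond to both. I would base the location on three other measurements.

First, I would titrate acrylamide with and without vesicles, exciting at 290 nm, and fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Burial should lower Ksv sharply, well beyond any drop for an untagged control. Second, I would look for the bluer, brighter emission that usually accompanies burial. Third, I would confirm binding by titrating peptide into di-8-ANEPPS-labelled vesicles, following the 455/525 nm excitation ratio at 670 nm emission. Binding with continued accessibility would place the residue at the surface. I would call it buried only if strong protection and spectral changes agreed.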